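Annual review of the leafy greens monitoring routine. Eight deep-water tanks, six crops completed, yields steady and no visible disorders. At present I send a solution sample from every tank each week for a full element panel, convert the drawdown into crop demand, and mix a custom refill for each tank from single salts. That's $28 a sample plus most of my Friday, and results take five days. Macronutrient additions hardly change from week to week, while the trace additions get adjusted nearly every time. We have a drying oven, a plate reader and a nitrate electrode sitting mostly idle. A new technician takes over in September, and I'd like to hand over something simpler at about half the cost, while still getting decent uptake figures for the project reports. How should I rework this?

I'd switch to one standard refill, cut solution panels to every four weeks, and calculate uptake from harvested tissue. Drawdown is a fair guide for macronutrients, but iron can precipitate, manganese can leave solution without reaching the plants, and small trace differences are noisy. Your weekly adjustments probably aren't following crop demand, so label the old trace figures as removal from solution, an upper bound on uptake. The missing share of manganese ranges from none to over half, so no fixed discount will correct them.

Average your past refills into two 100-fold stocks, with calcium nitrate and iron chelate in one, and phosphates, sulfates and the other traces in the second. Use standard trace levels, roughly 1 to 2 mg/L Fe, 0.3 Mn, 0.3 B, 0.1 Zn, 0.05 Cu and 0.05 Mo in the diluted feed. Two or three times a week, top up with water, dose to your usual EC, adjust pH to about 5.8 and log the additions.

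At harvest, weigh each tank's crop, then weigh five representative plants, outer leaves included, dry them at 65 °C to constant weight and send one pooled sample per tank, requesting total N too. Concentration times crop dry mass, less the seedlings' content, gives shoot uptake. Include roots separately for whole-plant figures, but their Fe and Mn may include surface deposits.

Year-round weekly testing costs about $11,600. The reduced panels would cost $2,900, and 48 tissue samples at an assumed $40 bring the total to about $4,800. If reports need uptake over time, add a mid-crop tissue sample pooled across matching tanks, or use the nitrate electrode weekly with fresh standards and ionic strength adjuster. I'd leave the plate reader idle, since those assays would take your Fridays back.

Before September, run one crop with four tanks on each routine and compare yield and tissue levels. Then hand over a one-page procedure, changing the recipe only between crops when tissue results or steady solution drift justify it. Raise manganese only if tissue is low. Replace the solution if sodium builds up, because it makes EC misleading.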